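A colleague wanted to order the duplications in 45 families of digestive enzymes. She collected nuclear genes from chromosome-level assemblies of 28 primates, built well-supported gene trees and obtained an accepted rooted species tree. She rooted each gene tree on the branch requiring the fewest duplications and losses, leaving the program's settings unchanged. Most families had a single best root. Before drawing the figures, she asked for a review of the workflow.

The thing to establish before accepting reconciliation roots is whether genes have moved horizontally between lineages. In bacteria and archaea they often have, and a reconciliation must then weigh transfers against duplications and losses. In that setting, loss/duplication/transfer costs of 1/2/5 place roots better than the customary 1/2/3. When transfers are numerous, even tuned parsimony puts roots too near the tips, and minimal ancestor deviation, which uses branch lengths, is the better choice.

These, however, are nuclear enzyme genes of primates. They pass from parent to offspring, and horizontal transfer is not a realistic part of their history. There is no transfer cost to tune and no transfer load to displace the roots. Her duplication-loss analysis is appropriate, and she should finish it in the ordinary way.

1. Confirm that each leaf represents one locus and is assigned to the right species, since alternative transcripts can look like duplicates.
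2. For each candidate root, map every internal gene tree node to the last common ancestor of its descendant species.
3. Label a node as a duplication if it maps to the same species tree node as either of its children. Count losses wherever the mapping implies a gene lineage that left no sampled copy.
4. Add up duplications and losses using the existing weights, and keep the root with the lowest total. Report all tied roots.
5. Repeat the rooting on bootstrap trees, and flag duplications that depend on weak branches. Also inspect those near very short species tree branches, where incomplete lineage sorting can imitate duplication and loss.
6. Read the order of nested duplications from the root toward the tips.

The review recommends keeping her rooting method and settings, and proceeding to the figures after these routine checks.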